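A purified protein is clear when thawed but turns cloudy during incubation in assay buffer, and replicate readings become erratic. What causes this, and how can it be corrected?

The protein is most likely aggregating in the assay buffer, and the particles make readings erratic by scattering light and removing active protein. Usually the pH is too close to its isoelectric point, the salt is too low, or a stabiliser such as glycerol has been diluted out. Try a pH at least one unit from the pI, 150 to 300 mM NaCl and 5 to 10% glycerol, as the assay allows.

The next possibility is that the incubation is too warm or long, in which case lower the temperature or add the protein last. Oxidation of free cysteines can also contribute, and 0.5 mM TCEP helps unless the protein needs disulfides. Alternatively, a buffer component may be precipitating, such as phosphate with calcium or magnesium, or a poorly soluble test compound. Switch to HEPES or lower the compound concentration.

To distinguish these, incubate complete buffer without protein, protein in assay buffer, and protein in storage buffer, both cold and at assay temperature. Follow turbidity at 340 nm, or 600 nm if something absorbs there. A cloudy blank implicates the reagents, clouding only in assay buffer implicates its composition, and clouding in both warm protein samples implicates heat.

Spin thawed stock for ten minutes at about 15,000 g to remove aggregate seeds. If trouble persists, use less protein and try 0.01% Tween 20.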